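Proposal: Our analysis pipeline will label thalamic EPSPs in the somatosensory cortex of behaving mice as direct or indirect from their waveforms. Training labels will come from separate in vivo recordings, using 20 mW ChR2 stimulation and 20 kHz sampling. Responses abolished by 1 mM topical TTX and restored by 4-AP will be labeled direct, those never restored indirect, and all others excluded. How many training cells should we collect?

Review: Before choosing a number, look at where the labels come from. They require a pattern of loss and recovery characteristic of another preparation. If true positives behave differently in the new one, an exclusion rule removes them systematically, and more data won't help.

Your pattern is the one seen in slices. In living mouse motor cortex, for reasons still unclear, strong light keeps evoking direct EPSPs in TTX alone, while indirect responses cease. I suspect that your area is similar, in which case your clearest connections would be thrown out among "all others".

Begin with about 15 cells, giving 1 mM TTX without 4-AP. Once injected current no longer produces spikes, label persisting EPSPs as direct. Verify in a subset that glutamate antagonists abolish them, and check sections for local opsin-expressing somata. If known thalamic targets lose their responses, inspect light delivery and expression before adding 4-AP. Then fit a single threshold to pre-drug onset latency, anticipating roughly 5 ms. Use it for the drug-free behavioral recordings only if the groups separate and the illumination is unchanged.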